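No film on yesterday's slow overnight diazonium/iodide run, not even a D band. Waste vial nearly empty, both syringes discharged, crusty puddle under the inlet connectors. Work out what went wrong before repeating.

The reagents leaked out at the inlets and barely reached the graphite, so this run says nothing about the chemistry. My best bet is that a blockage forced the connectors to leak.

- Slow flow may have let precipitate build up where the streams meet. If so, I'll filter and dilute the solutions and run faster.
- A connector may have leaked from the start, which calls for squarely recut tubing and new ferrules.
- Overclamping may have squashed the channel or outlet, in which case I'll reseat the chip more gently.

The crust could contain dry diazonium salts, so I'll wet it and wipe it up without scraping. Then I'll inspect the junction under the microscope and pump water at 10 µL/min for ten minutes, expecting 100 mg at the outlet. If the connectors leak only with the outlet tubing attached, that tubing is blocked. If they still leak after remaking, and the channel shows deposits, I'll flush with water and then ethanol, or swap chips.

Once water delivery is right, I'll repeat with fresh solutions for 30 to 60 minutes while watching, since aqueous diazonium also degrades overnight. A drop of freshly mixed reagents on spare graphite will serve as the control. If that gives no D band either, I'll try fresh salt.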